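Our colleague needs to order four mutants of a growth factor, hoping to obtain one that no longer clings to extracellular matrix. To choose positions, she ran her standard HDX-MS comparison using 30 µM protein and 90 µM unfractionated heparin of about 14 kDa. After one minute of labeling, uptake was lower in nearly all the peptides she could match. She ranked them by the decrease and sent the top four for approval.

Saturating the protein and mutating its most protected segments assumes that protection marks contact, which can fail with long heparin. Each chain can recruit several proteins and may drive aggregation, suppressing exchange far from the site. The most relevant peptides may even be among those she could not match.

The order should wait for a new map with protein in fivefold excess over chains. Taking protein (µM) × chain mass (kDa) / (1000 × protein-to-chain ratio) gives 0.084 mg/mL heparin. She should run 2:1, at 0.21 mg/mL, and an unliganded reference in parallel. After confirming binding in the exchange buffer, she should label for 30 seconds or less and examine envelopes and coverage along with uptake. Persistent global protection means lowering heparin again, while no protection means raising it gradually.

The residues to mutate are basic ones in a positive patch that is reproducibly protected at the lowest effective dose and more strongly above it. Reports on this strategy are inconsistent, so she should replicate the titration and measure each mutant's binding.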